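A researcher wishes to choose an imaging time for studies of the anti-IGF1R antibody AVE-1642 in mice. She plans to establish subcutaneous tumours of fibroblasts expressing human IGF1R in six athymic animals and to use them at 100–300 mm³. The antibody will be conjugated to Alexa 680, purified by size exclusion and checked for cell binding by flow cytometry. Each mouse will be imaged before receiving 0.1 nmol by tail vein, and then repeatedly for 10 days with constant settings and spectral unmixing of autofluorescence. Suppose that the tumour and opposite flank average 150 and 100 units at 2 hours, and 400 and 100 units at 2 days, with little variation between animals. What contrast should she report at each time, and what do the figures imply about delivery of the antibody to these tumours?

I get tumour-to-flank ratios of 150/100 and 400/100, but I want to check what could produce that rise. The dose is about 15 µg, giving roughly 50 to 100 nM in plasma initially. IgG circulates for days and enters tumours over many hours, so the early image should mostly show blood, and supply should last well past two days. A tumour taking up a few percent of the dose holds a few picomoles, against very roughly several to tens of picomoles of receptor. A steady flank is plausible as falling blood levels offset entry into tissue.

Could the dye itself be steering the conjugate? A few hydrophilic dyes of about 1 kDa are unlikely to redirect a 150 kDa antibody, and size exclusion removes free dye. Leaky tumour vessels matter more, since they admit any IgG and could supply part of the excess.

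I would report contrast of 1.5 at 2 hours and 4.0 at 2 days. The excess over flank rises sixfold, from 50 to 300 units, indicating progressive delivery and retention of labelled antibody. Two days is the better of these imaging times. Assigning the receptor-specific share would need a blocking dose or a labelled control IgG.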